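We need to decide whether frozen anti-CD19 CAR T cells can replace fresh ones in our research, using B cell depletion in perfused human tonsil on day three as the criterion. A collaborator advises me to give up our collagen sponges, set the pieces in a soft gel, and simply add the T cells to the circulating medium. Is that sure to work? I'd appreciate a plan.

Yes, 0.5% agarose preserves tonsil better, and anti-CD19 CAR T cells added to the medium do enter the embedded tissue and reduce live B cells in about two days. With sponges, immune cells escape and viability drops, eroding the target population on which your decision rests. What nobody can promise is that the gel leaves entry and behavior unchanged, as the dosing recipe works but has not been tested against others.

Pour 300 µL of 0.5% agarose at 40 °C around four 3 mm cubes in each chamber. When it is firm, connect 10 mL of medium supplemented with IL-2 and IL-7. Push and pull 3 mL at 1 mL/min, resting five seconds between strokes.

After 24 hours, with the gel undisturbed, give each chamber one million CFSE-labeled fresh or thawed CAR T cells. Run fresh and thawed untransduced controls on the same tonsil. Collect two days later and look for entry in sections, expecting a few percent of tissue cells at best. Base your decision on how far each preparation lowers live B cells relative to its own control.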